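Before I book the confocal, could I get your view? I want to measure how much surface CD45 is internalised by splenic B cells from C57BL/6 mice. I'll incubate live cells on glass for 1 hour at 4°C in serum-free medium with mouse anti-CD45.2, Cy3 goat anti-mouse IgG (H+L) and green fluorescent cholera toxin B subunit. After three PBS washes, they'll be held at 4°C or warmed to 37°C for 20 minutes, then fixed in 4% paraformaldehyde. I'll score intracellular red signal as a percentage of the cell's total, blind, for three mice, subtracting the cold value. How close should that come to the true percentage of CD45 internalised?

The calculation assumes that red fluorescence marks only CD45, so the first question is what the secondary antibody can bind. Nonspecific sticking and fluid-phase uptake should be minor, because labelling is done cold and free antibody is washed away before warming. Neither is likely to rival the signal from an abundant surface protein.

Specific binding is a much larger problem. Mouse B cells carry mouse immunoglobulin as their antigen receptor. An anti-mouse IgG (H+L) reagent recognises light chains, which are shared by surface IgM and IgD, so it will label these cells even without anti-CD45.2. Both the receptor and CD45 are present at roughly a hundred thousand or more copies per cell, so the unwanted signal could be a substantial share of the total.

The two targets also behave differently. The bivalent secondary cross-links the B cell receptor, which caps and is extensively internalised within 20 minutes at 37°C, whereas CD45 stays largely at the surface. As a rough illustration, if the receptor supplies 40% of the red signal and 60% of it enters, while 5% of CD45 enters, the measured value is 27%. Subtracting the cold value cannot correct this, because receptor uptake is also blocked in the cold. Cross-linking additionally activates the cells, potentially changing CD45 trafficking itself.

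The result is therefore likely to overestimate CD45 internalisation substantially, possibly several-fold, with much of the intracellular red representing B cell receptor. Before booking, the staining should be changed to directly conjugated anti-CD45.2, ideally a Fab if unperturbed uptake is wanted, with Fc receptors blocked and no anti-mouse secondary. A warmed sample given only the present secondary would confirm the problem by showing red internal puncta, but it would not provide a reliable value to subtract.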